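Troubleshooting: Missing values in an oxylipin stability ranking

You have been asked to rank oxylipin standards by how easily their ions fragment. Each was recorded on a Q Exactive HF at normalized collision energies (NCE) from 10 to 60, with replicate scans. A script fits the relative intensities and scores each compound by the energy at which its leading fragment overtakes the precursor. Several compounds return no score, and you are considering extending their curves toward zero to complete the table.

The likely cause is that these fragments already exceed their precursors in the gentlest spectrum available. On this instrument, lipid mediator intensities often level off below about NCE 18. Lower settings then add no information, and a ranking from extended curves would reflect the model's shape. A minimum applied energy could explain the leveling, but the cause is unconfirmed.

To repair the table, find each compound's plateau edge, since 18 is only a guide. Compare replicates at 10, 18 and 20. If the first two agree within scatter and 20 differs, place the edge near 18. Look higher if all three agree, and lower if 10 and 18 differ.

Refit each ion without the points below its edge, keeping closely spaced points just above it, and check the residuals at both ends. Rank only compounds whose crossings lie above their edges.

Where the fragment already leads on the plateau, enter "crossover unresolved" and leave those compounds unordered. Recheck existing scores too, because the flat stretch may have distorted their fits.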